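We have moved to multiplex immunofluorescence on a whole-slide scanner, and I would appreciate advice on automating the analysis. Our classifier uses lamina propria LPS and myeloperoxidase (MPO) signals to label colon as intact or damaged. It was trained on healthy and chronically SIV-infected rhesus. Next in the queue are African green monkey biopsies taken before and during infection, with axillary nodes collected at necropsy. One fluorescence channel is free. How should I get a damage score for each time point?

Ordinarily you would apply the trained classifier unchanged, but it could label healthy green monkeys as damaged. Their colons normally hold more LPS and MPO than healthy rhesus colons, reaching the range of some chronically infected rhesus, while the epithelium stays whole. A scanner cannot distinguish retained LPS from ongoing leakage by brightness.

Export 100 × positive area / tissue area for each marker instead. Subtract each animal's preinfection value, and weigh that change against variation between animals. Expect roughly flat LPS, with a brief MPO rise around days four to six.

Give the free channel to claudin-3 and measure the percentage of epithelial length that is broken. Stain the nodes for LPS and E. coli, keeping chronically infected rhesus as your positive control. Green monkey nodes should be nearly blank. Reserve the damaged label for rising signal supported by breaks and distant spread.

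The high baseline is documented in only a narrow population, so run your preinfection biopsies beside healthy rhesus sections to see whether it holds in your colony.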